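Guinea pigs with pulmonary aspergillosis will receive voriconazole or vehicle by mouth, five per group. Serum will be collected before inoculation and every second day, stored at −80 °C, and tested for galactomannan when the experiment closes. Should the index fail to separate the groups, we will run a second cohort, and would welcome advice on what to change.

Before changing the dose, look at the timing: starting values stay unread until every animal is spent. Subjects whose signal is high from the outset can conceal a treatment effect, and a repeat on the same schedule runs the same risk.

Some uninfected rabbits have persistently high galactomannan, of unknown cause, which makes their responses uninterpretable. In guinea pigs this is only a suspicion, but it could make an effective dose seem useless. Your pre-inoculation sera would show whether it occurs. Better still, read baselines before committing even the first cohort:

1. Assay during acclimatization, with a prespecified cutoff checked against uninfected guinea pigs.
2. Rebleed positives and replace those that remain high.
3. Retest within a day before inoculation, and allocate only after seeing the results.
4. Batch and blind the later samples, keeping animals that first turn positive after inoculation.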